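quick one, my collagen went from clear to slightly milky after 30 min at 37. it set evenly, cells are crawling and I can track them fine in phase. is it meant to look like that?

Yes, that's how it should look. Collagen turns slightly milky as it assembles into fibrils, which scatter light, so the haze is a sign that it has polymerized. With an even set and cells you can track, there's nothing to change.

Jot down the concentration, lot and setting time, and keep them the same between runs. Cloudiness partly reflects fibril thickness, so a quick phone photo against a dark background gives you a handy reference for future batches.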